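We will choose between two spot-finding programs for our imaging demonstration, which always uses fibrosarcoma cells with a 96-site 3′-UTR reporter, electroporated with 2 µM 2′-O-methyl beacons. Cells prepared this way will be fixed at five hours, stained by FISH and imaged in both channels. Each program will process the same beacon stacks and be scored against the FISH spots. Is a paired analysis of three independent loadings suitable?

One might fear that transcripts will move between the two images, but both are taken after fixation.

The design also puts a probe into every living sample, which can shift the quantity being observed. Indeed, at 1.6 µM and above, these beacons raise mRNA and protein in this line by 24 hours, probably through stabilisation, and an earlier rise is possible. That would mislead anyone claiming native transcript numbers.

You make no such claim. Any additional transcripts are real objects, presented equally to both programs, and the winner will be used on cells loaded in just this way. Keep the loading as proposed. For each cell, calculate the fraction of FISH spots recovered and the fraction of beacon spots confirmed. Take the differences between programs, average within each loading, and choose the program that does consistently better across the three.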